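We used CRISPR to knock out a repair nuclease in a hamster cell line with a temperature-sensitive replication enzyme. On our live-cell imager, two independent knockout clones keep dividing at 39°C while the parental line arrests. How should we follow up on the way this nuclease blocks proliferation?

Crediting the nuclease now could mistake recovery of the replication enzyme for tolerance of its loss. Cloning can favor variants that regain an unstable protein, especially in a mutation-prone line, and can do so twice. First hold wild-type cells, the parent and both imaged clones at 39°C until the parent's enzyme is depleted, then immunoblot with a loading control. If the clones retain it, suspend the mechanism and re-express the nuclease to test whether the knockout is responsible. If levels match the parent's, you still need that add-back, because blots miss restored activity and bypass.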